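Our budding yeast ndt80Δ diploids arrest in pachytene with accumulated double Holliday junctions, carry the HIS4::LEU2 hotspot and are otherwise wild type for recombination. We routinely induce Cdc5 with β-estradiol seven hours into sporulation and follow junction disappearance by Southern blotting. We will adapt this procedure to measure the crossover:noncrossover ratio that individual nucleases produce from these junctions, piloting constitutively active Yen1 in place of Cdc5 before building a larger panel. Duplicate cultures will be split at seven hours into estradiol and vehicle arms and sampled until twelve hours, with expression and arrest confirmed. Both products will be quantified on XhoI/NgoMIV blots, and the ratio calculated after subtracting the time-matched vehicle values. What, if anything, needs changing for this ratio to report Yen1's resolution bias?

Your procedure works with Cdc5 because junction disappearance is a forgiving readout, and because Cdc5 both triggers resolution and dismantles the prophase machinery that supports further interhomolog recombination. A product ratio demands that the extra products in the estradiol arm come from junctions already present at seven hours.

The obvious contaminant is the noncrossovers that form without resolution in ndt80Δ cells. Those made before the split are shared by both arms and subtract out. Escape from arrest would activate other resolvases, but you are checking for that. Products made after the split also subtract out, provided Yen1 leaves their formation unchanged.

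That last condition is doubtful. Arrested cells remain competent to make Spo11 breaks, and are restrained largely by homolog engagement and synapsis. The junctions and their associated ZMM proteins help hold homologs in that state. Cutting them without Cdc5 should destabilise synapsis while leaving the axes and break machinery active, so I would expect renewed breakage specifically in the estradiol arm. Five hours is enough for those breaks to become products, including noncrossovers made by strand annealing with no nuclease resolution at all. Yen1 could also cut newly formed intermediates that would have become noncrossovers in the vehicle arm.

Could this be too small to matter? Only a minority of HIS4::LEU2 molecules are in junctions, so new events on a few percent of chromatids could shift the ratio substantially. The XhoI/NgoMIV digest cannot distinguish old events from new ones, and vehicle subtraction cannot remove something that induction causes. Nor would a faint break signal be reassuring, because breaks turn over while products accumulate. New breaks therefore need to be prevented once the junction pool has formed.

Add a conditional shutoff of break formation, such as an auxin degron on Spo11 or its essential partner Rec104, before building the panel. Trigger it in the whole culture once junctions have accumulated, allow about an hour for existing breaks to be processed, and then split into estradiol and vehicle. In the pilot, verify that the shutoff abolishes hotspot breaks when applied early, and that junctions persist in the vehicle arm when it is applied late. Then calculate the subtracted ratio as you planned.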